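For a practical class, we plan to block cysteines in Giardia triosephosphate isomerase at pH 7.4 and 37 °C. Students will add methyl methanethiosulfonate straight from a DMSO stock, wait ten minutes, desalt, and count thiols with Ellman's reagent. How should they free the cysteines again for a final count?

Removing a blocking group depends on knowing which bond it made, and some reagents make different bonds under different conditions. Omeprazole is a troublesome example with this very enzyme. Without acid activation it leaves adducts that DTT cannot remove, so inactivation stops but activity and thiols remain low. The probable route is attack by cysteine on a carbon of the drug's benzimidazole ring.

Your reagent has no such ring and needs no activation. It transfers a methylthio group directly to cysteine, giving an ordinary mixed disulfide, so standard reduction is appropriate. Have the students add 5 mM DTT for about 30 minutes, desalt thoroughly because DTT itself reacts with Ellman's reagent, and repeat the count.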